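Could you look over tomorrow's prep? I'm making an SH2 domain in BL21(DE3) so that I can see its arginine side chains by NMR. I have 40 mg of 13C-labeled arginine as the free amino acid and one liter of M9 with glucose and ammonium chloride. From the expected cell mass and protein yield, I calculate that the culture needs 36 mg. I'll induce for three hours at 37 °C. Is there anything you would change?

Put all 40 mg into 400–500 mL, giving 80–100 mg/L. Your calculation assumes that supplied arginine simply replaces what the cells make, but strong labeling takes roughly twice that budget despite feedback inhibition. The dose response is S-shaped, with poor incorporation up to about 40 mg/L and over 85% at 80–120 mg/L. The full liter would give you more protein but probably less arginine signal. Not every lab sees the same response, so confirm enrichment by comparing your HSQC with that of unlabeled protein, scaled on the methyl peaks.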